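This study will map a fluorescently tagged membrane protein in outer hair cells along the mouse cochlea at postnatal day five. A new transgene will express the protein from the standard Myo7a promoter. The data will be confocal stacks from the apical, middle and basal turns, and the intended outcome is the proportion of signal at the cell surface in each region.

Each image reflects both where the protein travels and whether the promoter is active in that cell. In six-day-old Myo7a::Actin-GFP mice, this promoter drives inner hair cells but misses most outer hair cells, including essentially all basal ones. Similar behaviour here would leave us measuring background at the base.

We will therefore first image a few day-five cochleae at fixed settings, counterstained for the hair cell marker MYO6. We will report positive fractions for both cell types in every turn, with intensities divided by MYO6, which is steady along the neonatal cochlea.

Adequate outer cell expression throughout will retain the promoter. Dimness in both types will prompt troubleshooting of the construct and detection. Bright inner cells with dim outer cells will prompt a trial of Atoh1-Cre with a construct comprising CAG, a loxP-flanked stop, our coding sequence and a polyadenylation signal.

A reviewer might ask, "Can you count on that switch to work?" No, it has not been established as better. We will repeat the scoring, assess onset, other expressing cells and hearing, and adopt it only if it covers outer hair cells in all three turns on day five.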